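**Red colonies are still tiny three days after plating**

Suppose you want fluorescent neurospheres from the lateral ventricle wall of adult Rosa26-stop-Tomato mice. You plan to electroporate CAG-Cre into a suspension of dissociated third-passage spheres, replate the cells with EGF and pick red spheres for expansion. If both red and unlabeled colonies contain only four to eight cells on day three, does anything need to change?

**Diagnosis:** These are young colonies of an ordinary size. Cells replated three days earlier have had time for only a few divisions, and the red colonies are keeping pace with their neighbors.

Small labeled clusters do signal a problem when Cre plasmid is electroporated into the striatal ventricle wall of a living young adult male mouse. That route labels surface cells and essentially misses the sphere-forming lineage. The labeled cells stall at no more than 5-10 cells per cluster while unlabeled spheres grow normally, which is why labeling in the animal calls for tamoxifen-induced GFAP-CreERT2.

Here, the plasmid goes into a suspension made from third-passage spheres. Culture has already selected the sphere-forming lineage, and dissociation exposes those cells directly to the DNA. Which cells a plasmid reaches from inside the ventricle has no bearing on this preparation.

**Action:** Keep the CAG-Cre protocol and feed on your normal schedule. When the red spheres reach your usual passaging size, pick them, dissociate them and replate them for expansion.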